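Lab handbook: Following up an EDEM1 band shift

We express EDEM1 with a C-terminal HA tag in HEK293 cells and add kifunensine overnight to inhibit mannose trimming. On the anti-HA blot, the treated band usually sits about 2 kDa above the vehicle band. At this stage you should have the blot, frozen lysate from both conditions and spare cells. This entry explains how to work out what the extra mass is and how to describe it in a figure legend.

A legend reading "shift due to retained mannose" could credit sugar with mass that belongs to the polypeptide. After long kifunensine treatment, EDEM1 can still run high with its N-glycans removed. Its signal sequence is cleaved slowly, so accumulation of the uncleaved, membrane-anchored form is a plausible, unproven cause.

1. Do not assign a cause from size. At 162 Da per mannose, five glycans keeping one to four each add 0.8–3.2 kDa. A signal sequence adds roughly 2–4 kDa, so either fits.
2. Denature both lysates and incubate each with and without PNGase F. This step matters most, because removing N-glycans removes any difference in their mannose content.
3. Run all four samples on one gel, with the digests adjacent so that a small offset shows. Confirm that more enzyme lowers the bands no further, since partial digestion can leave a false gap.
4. Compare the gaps. If digestion closes the gap, attribute it to N-glycans. Otherwise, estimate their contribution as the gap before digestion minus the gap afterward.
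5. If a gap remains, incubate microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. A retained anchor predicts a larger pelleted share of EDEM1 after treatment.
6. Check solubility in 1% Triton X-100 separately, because aggregates also pellet.
7. Confirm signal retention by N-terminal mass spectrometry, because another modification could be responsible. Until then, describe a surviving gap as "not explained by mannose retention alone" and call signal retention a hypothesis.

The evidence for this behavior is qualitative and limited to overexpressed EDEM1 under long, high-dose treatment. Let your own digest decide, and remember that both contributions can occur together.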